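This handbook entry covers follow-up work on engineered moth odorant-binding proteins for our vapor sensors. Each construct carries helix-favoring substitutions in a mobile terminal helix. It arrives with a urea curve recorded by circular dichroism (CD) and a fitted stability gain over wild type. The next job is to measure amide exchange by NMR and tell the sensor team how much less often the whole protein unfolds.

1. Verify that the helix is poorly protected in wild type. If so, expect little core slowing, because CD also counts local helix stabilization and can overstate the global gain.
2. Sample both proteins identically, aiming for 5% rate precision, since differences may be slight.
3. Report RT ln(k_wild-type/k_variant) from the slowest amides, which track global opening, under matched conditions where refolding outpaces exchange.
4. Measure amides near the substitutions early, since larger effects are likelier there.
5. Include late points, because evidence for this pattern is sparse.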